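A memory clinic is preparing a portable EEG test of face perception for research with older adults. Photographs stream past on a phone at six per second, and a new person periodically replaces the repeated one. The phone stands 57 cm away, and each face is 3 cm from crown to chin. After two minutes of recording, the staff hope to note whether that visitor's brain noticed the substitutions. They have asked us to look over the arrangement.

My first advice is to find room for a bigger picture. At that distance a centimeter is about a degree, so they are showing 3° faces, and those evoke a feeble identity response. Even healthy young adults would miss significance on something like four recordings in ten. Try five gaze positions, and about six people in seven would miss at least once. Imagine reading those misses as signs of decline!

Could they rescue it by centering the cross? No, central fixation offers no protection. They should make the face at least 6.7 cm tall at that distance, beyond which further enlargement adds little detection. With time for a single condition, they should have visitors look just below the nasion, where the nose meets the brow. Even then, some 15% of young adults would be missed, so any negative result calls for another recording at an eye, the nose or the mouth.

The size advice is firm, while the best spot is less certain. Older eyes and brains may also behave differently, so the clinic should first check detection in healthy people of the same age.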